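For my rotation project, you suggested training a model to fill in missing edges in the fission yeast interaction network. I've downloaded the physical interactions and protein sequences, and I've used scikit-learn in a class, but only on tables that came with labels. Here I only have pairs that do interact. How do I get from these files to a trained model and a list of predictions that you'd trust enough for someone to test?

Treat known interactions as positives and randomly drawn unreported pairs as negatives. Most proteins don't interact, so few of those labels will be wrong, and you'll have an ordinary labelled table.

First map everything to PomBase IDs and remove duplicates and self-pairs. Keep self-pairs out of the negatives and every ranking too, since self-binding is far more common than binding between two random proteins and can flatter a model without finding new partners. For direct binding, favour two-hybrid and structural evidence over co-purification. Hold out 20% of the edges, then sample five to ten negatives per positive, with each protein represented proportionally in both classes so the model can't just learn hubs.

For features, use mean-pooled ESM-2 embeddings, reduced to about 100 dimensions by PCA, and take each pair's product and absolute difference. Add coexpression and whether the budding yeast orthologues interact. Train a random forest with 500 trees, using cross-validation for any tuning.

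Evaluate held-out edges against all unreported pairs of different proteins, using precision in the top 100 and precision-recall curves. You should beat a baseline that multiplies the two proteins' training degrees. If you don't, try ranking by degree-normalised paths of length three. To predict for proteins without known partners, also hold out whole sequence families.

Finally, average ten models trained with different negatives and rank the unreported pairs. Check the top 100 for compatible localisation, prior publication and AlphaFold-Multimer support. I'd hand over 20, at most three per protein, with known positives and random pairs as controls.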